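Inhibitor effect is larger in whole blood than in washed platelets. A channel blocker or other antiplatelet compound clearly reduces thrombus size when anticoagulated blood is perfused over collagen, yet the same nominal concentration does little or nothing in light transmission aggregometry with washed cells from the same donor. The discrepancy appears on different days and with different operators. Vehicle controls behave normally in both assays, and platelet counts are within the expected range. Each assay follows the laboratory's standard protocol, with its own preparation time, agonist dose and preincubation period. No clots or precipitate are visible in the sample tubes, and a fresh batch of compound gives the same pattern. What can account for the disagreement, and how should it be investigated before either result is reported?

Most likely both results are real, and the compound targets something that matters under flow but is bypassed in aggregometry. A stirred cuvette has little shear or dependence on von Willebrand factor, and a strong agonist dose overwhelms partial inhibition.

Next, washing may have disabled the target. P2X1 and P2Y1 desensitise without enough apyrase, and calcium-free buffer leaves an entry blocker little to block. Exposure may also differ, because a short preincubation can miss slow action. Finally, the compound may work through red cells or plasma, as dipyridamole partly does. Plasma binding would predict the opposite pattern.

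Start with one donation, matching preincubation and time since collection. Prepare washed platelets with apyrase (about 0.3 U/mL), restore 1 to 2 mM calcium, and run a collagen curve from about 0.25 to 5 µg/mL with and without compound. Include a direct test of the target, such as α,β-methylene ATP-evoked calcium entry for P2X1. If inhibition appears, the original conditions hid it.

Otherwise, perfuse those platelets with washed red cells, with and without plasma, at 200 and 1,500 s⁻¹. Inhibition only at high shear suggests a shear-dependent mechanism, while a need for plasma suggests a cofactor or metabolite. Pretreating and washing each cell type separately can implicate red cells, provided the compound doesn't wash out.

If the compound is the stretch channel blocker GsMTx-4, some of its effect may come from inhibiting P2X1, which stays functional in whole blood. Check by comparing the P2X1 blocker NF449 (1 µM) alone against NF449 plus GsMTx-4 under flow.

Report both results with their conditions, even if the mechanism remains unresolved.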